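A component can seem irrelevant merely because the test omits the load or signal that gives it a role. Phage T4, a bacterial virus, tolerates heat about as well without its shell protein Hoc. Yet mutants lacking both Hoc and a second shell protein can lose infectivity during pumped filtration, possibly because Hoc reinforces them against flow.

Similarly, an extract may leave pigmentation genes unchanged in isolated pigment cells, but induce them alongside a hormone dose too weak to work alone. The simple culture lacks the cue that neighbouring skin cells normally provide.

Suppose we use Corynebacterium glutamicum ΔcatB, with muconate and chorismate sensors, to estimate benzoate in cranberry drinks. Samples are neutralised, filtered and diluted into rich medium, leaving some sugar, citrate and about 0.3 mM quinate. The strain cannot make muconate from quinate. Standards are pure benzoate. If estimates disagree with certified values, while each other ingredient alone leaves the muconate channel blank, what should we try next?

Those ingredients would have been cleared in isolation, where an amplifier has nothing to work on. Benzoate supplies the missing context, as pumping or hormone does above, and quinate resembles the extract. The resemblance is in test design only, and there is no need for a subthreshold dose here: use benzoate at a measurable, unsaturated level. Expect pure standards to make the drinks read too high.

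In this strain, quinate at just 0.1 mM amplifies the benzoate-driven muconate signal without becoming muconate. Regulatory crosstalk or a metabolic benefit may be responsible.

1. Keep benzoate below about 1 mM and track growth.
2. Replicate four conditions: nothing, benzoate (A), quinate (B) and both.
3. Calculate E = (F_AB − F_B)/(F_A − F_none) from mean fluorescence. Values reliably above 1 indicate enhancement.
4. Delete qsuB, which routes quinate carbon to protocatechuate and is required for the enhancement.
5. Repeat the four conditions, recalibrate both sensors and check several drinks by HPLC.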